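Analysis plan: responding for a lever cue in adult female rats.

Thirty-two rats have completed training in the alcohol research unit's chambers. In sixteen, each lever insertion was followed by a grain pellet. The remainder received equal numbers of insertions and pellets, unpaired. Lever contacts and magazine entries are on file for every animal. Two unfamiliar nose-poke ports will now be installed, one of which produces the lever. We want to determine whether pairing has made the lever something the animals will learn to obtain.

Most investigators would begin with a single unrewarded session and compare the two ports between groups. That is appropriate here.

A lone session becomes risky when the cue has predicted ethanol. Conditioned reinforcement may then be detectable only in some subsequent sessions, and only in sign-trackers, which justifies about four daily tests. Brief habituation does not guarantee earlier detection, and the idea that exploring new ports hides the preference has not been established. These rats, however, were trained with grain pellets. For food cues, laboratories commonly obtain the effect in one session with no habituation described. We will therefore test once, as follows.

1. Before testing, we will use the training records to identify sign-trackers, meaning rats that engaged the lever.
2. We will remove the magazine, install both ports, and counterbalance the active side within each group. No pellets will be given.
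3. Each of the first three active pokes will insert the lever for 2.5 seconds. Thereafter, insertion will require two pokes on average, on a variable-ratio schedule. Inactive pokes will have no consequence.
4. The session will end 30 minutes after the first active poke, or after 60 minutes for a rat that makes none.
5. We will estimate the effect as mean (active − inactive) in paired rats minus mean (active − inactive) in unpaired rats, and test the group-by-port interaction.
6. We will compare sign-trackers with the remaining paired rats, applying a Holm correction across the planned tests.
7. Contacts with the earned lever will be reported separately, since they show attraction without demonstrating reinforcement.

Because outcomes are not uniform across laboratories, we will check the size and confidence interval of our own estimate. A preference for the active port that is reliably greater in paired rats will be read as conditioned reinforcement.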